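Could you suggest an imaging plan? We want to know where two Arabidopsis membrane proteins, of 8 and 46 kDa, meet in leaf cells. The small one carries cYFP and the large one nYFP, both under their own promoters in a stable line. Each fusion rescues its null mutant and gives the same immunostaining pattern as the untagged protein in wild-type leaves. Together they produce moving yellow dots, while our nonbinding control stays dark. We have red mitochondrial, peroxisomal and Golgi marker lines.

Go ahead with the line you have, and cross it to each marker line.

With a protein this small, I would ordinarily ask for the reciprocal pairing, tags at the other terminus and an expression series. A YFP fragment can cover a targeting signal, so a pair may shine in one organelle while missing from another. However, your exact fusions rescue the mutants and match the distribution of the untagged proteins, under the promoters you will use for imaging. You have already shown that targeting is intact, so rebuilding the constructs would add little.

Image live leaves with sequential acquisition, including the nonbinding control and single-fluorophore samples to check background and bleed-through. For each marker, measure Pearson and thresholded Manders coefficients in about ten regions, test significance by Costes randomization, and repeat across three experiments. Because the dots move, record short time series to distinguish sustained travel with an organelle from a passing encounter. Report the compartment or compartments that consistently coincide with the yellow signal.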